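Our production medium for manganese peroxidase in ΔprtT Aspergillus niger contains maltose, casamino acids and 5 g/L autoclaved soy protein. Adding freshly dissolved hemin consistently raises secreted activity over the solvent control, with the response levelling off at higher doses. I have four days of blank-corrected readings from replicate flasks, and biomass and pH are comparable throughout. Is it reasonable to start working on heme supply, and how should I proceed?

Yes, go ahead. A heme diagnosis is doubtful when it rests on hemoglobin outperforming serum albumin. Albumin is a weak stand-in for protein in general, and soy or skim milk at about 5–7.5 g/L can match hemoglobin without supplying heme, even in ΔprtT strains. Your cultures already contain soy, however, and your gain comes from hemin, which adds no protein. The ordinary reading applies.

1. Adopt the lowest hemin dose that reaches the plateau for current production.
2. Build your candidate heme pathway strains in the same background, leaving the peroxidase cassette unchanged.
3. Grow several independent transformants beside the parent in your present medium, each with and without fresh hemin.
4. Measure activity and biomass daily for four days. For each strain, subtract the solvent control's activity from the activity with hemin.
5. Keep strains that approach the supplemented parent's titre on their own and gain less from hemin.

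Responses to hemin differ among laboratories, so confirm the benefit again if you change host or medium.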